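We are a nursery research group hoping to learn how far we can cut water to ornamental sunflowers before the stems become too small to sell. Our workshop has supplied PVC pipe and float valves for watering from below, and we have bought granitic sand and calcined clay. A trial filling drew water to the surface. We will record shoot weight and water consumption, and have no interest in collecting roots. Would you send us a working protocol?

Add polyethylene tubing to your order and line every rooting pipe, borders included. It may look unnecessary without root collection, but bare pipe can stunt soybean and keep its roots shallow. Similar damage would make even your fully watered stems misleadingly small. The evidence is narrow and the cause uncertain, and sunflower may respond differently. Only go without liners after comparing shoot weight and root depth in replicated pipes of both kinds.

1. Start by growing sunflowers to maturity in lined pipes with your clay. Water reaching the surface does not prove it safe, since a mix can wick well and still cause necrosis or death. Replace it if these appear.
2. Prepare three volumes of sand to two of clay.
3. Make capped bottom sections 10 cm wide and 40–60 cm long, holding mix above 5 cm of inlet gravel. Plumb in a sight tube and a float valve supplied by a reservoir.
4. Top each with 36-µm nylon mesh and a 50-cm rooting section. Slide in the liner, open below so that mix meets mesh, then fill and tap.
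5. Bring the water level to 2 cm beneath the mesh. Soak from above and wait about four days for stable moisture.
6. Plant the seed, keep it capped until it emerges, and spread 1 cm of gravel.
7. Chart moisture against height above the water to select your deficits, and lower the levels once seedlings are established. Do not assume that settings for soybean will suit sunflower.
8. Compute consumption as reservoir level decline × reservoir cross-sectional area, discarding about four days after any level change. Make sure that moisture profiles remain constant and that almost no water disappears once stems are cut.
9. Open a few fully watered columns to see how deep the roots went. If plants are stunted, review liner and clay first, then moisture near the top. Shorter columns may help if it is dry.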